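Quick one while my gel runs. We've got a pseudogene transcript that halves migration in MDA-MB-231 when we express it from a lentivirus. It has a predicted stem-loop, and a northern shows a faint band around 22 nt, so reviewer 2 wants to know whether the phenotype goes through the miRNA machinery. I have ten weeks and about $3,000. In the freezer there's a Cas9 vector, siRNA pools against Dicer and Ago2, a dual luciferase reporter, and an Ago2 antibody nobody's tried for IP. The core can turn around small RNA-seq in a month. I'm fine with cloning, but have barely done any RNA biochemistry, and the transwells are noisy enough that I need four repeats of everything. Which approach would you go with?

I'd make pooled DICER1 knockouts and pair them with transcript mutants, which plays to your cloning. The siRNAs can leave enough activity to make a negative uninterpretable, and Ago2 loss spares other Argonautes.

- In weeks 1 to 4, make pools with two guides and a nontargeting control, confirming Dicer and miR-21 loss. Meanwhile, clone stem-disrupted and compensatory stem-restored mutants.
- In weeks 5 to 8, check transcript levels, repeat the northern and run four transwell repeats. Include empty vector in each background, since Dicer loss can itself alter migration.
- Keep two weeks spare, and use pools early, before unedited cells take over.

If band and phenotype disappear together, that supports miRNA involvement. A phenotype that outlasts the band argues against it. If both survive the knockout, rely on the stem mutants, since some small RNAs reach Argonaute without Dicer. I'd skip the IP and sequencing, and fall back on Dicer siRNA if the knockouts struggle.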